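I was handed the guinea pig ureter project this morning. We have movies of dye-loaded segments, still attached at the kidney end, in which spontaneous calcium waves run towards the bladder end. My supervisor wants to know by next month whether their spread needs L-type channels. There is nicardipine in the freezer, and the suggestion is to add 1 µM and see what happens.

Dihydropyridines are not interchangeable, and two of them can give opposite answers about the same waves. If nicardipine does nothing, I could be looking at Cav1.3, which is relatively resistant. If I swap to isradipine and everything goes dark, I might have hit T-type channels too. That worry comes from limited work in mouse renal pelvis, so I need to check it in my own tissue.

I'll therefore order isradipine and the T-type blocker TTA-A2, and give each of the three drugs its own segments, with solvent controls running alongside. I'll climb from 1 nM to 10 µM by factors of ten, waiting ten minutes and filming for five. For each animal I want wave rate and distance travelled, counting waves that die early. I should watch the wall as well, since it may move without visible fluorescence.

If both dihydropyridines work below 1 µM, I can argue for L-type dependence. If only isradipine does, I'll call the waves isradipine-sensitive. TTA-A2 will show whether T-type channels contribute, though it can't tell me what isradipine hit.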